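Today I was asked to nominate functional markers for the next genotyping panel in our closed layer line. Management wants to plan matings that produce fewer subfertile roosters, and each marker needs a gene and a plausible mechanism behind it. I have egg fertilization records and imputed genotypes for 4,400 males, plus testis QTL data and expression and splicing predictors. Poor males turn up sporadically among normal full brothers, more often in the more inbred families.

I can't nominate a marker at a locus I never detect. This family pattern suggests that only homozygotes suffer, and additive testing would lose about four fifths of the signal from a fully recessive allele at 10% frequency.

Alongside the additive mixed model, I'll therefore test each homozygote against the other two genotypes, provided its frequency exceeds about 0.5%. For every variant I'll save the stronger of these two tests, reversing the sign when it is the reference homozygote's. Wherever that scan gives stronger peaks, its unfiltered statistics become my input to S-PrediXcan and coloc.abf. The predictors can stay as they are, because a haplotype can change splicing by dosage while reducing fertility recessively.

I'll nominate variants only where the gene passes Bonferroni correction, PP.H4 exceeds 0.8 and conditioning removes the peak. The approach has had little validation, and taking the stronger test flatters P values, so I'll check for background inflation too. If genotype plots confirm that carriers are normal, my advice will be to avoid mating two carriers, while noting that a marker may only tag the causal variant.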